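Soluble heparin can raise a cationic protein's measured uptake instead of blocking it. With at least one such protein, at 7 µM on CHO cells at 37 °C, 12 kDa heparin below 25 µg/mL raises the amount recovered from washed, trypsin-treated cells up to fivefold over no heparin. Above 50 µg/mL it lowers uptake, almost to zero at 100 µg/mL. The usual competition control uses one heparin dose and reads a failure to block as independence from cell-surface heparan sulfate. At a low dose, that reading would miss a real dependence, since this protein on its own needs heparan sulfate for most of its uptake.

**Why does the signal rise?**

The likely explanation is that long heparin chains gather the protein into large complexes that cells endocytose. Micrometre-sized particles form at a boosting dose of 10 µg/mL, while a 20-sugar fragment gives neither particles nor a boost. Some of the extra signal could be surface aggregates that survive trypsin, although the same dose inhibits uptake at 4 °C, which favours real entry.

**Can I predict the direction for my protein?**

Do not rely on the mixing ratio. Here the boost occurs above about three proteins per chain, but whether ratio or absolute dose sets the switch is unproven. Low-dose heparin strongly inhibits uptake of at least one other cationic peptide at 37 °C, even at an estimated 20 peptides per chain. With other proteins, cells or media, allow for either direction. Chondroitin sulfate E is no safe substitute, since it also raises or lowers this protein's uptake according to dose.

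**How do I choose a heparin dose?**

By default, run a dose series in your own medium at 37 °C. A workable range for 7 µM protein is 0 to 100 µg/mL of 12 kDa heparin.

Try no heparin and about 25, 8, 3 and 1 proteins per chain, adding more heparin if nothing inhibits. If uptake only falls, use an inhibiting dose as your competition control. If it rises at some doses, use a higher, inhibiting dose for that control. Before counting the rise as entry, confirm that the extra protein is inside, for example by confocal imaging of labelled protein with surface fluorescence quenched.

**How do I decide whether uptake needs heparan sulfate?**

Test that separately, without added heparin. Workable options are to compare untreated cells with cells given mixed heparinases I–III (0.1 U/mL for 1 h at 37 °C), or normal cells with glycosaminoglycan-deficient ones, which can also lack chondroitin sulfate. Base your conclusion on that comparison, whichever way soluble heparin moves the signal.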